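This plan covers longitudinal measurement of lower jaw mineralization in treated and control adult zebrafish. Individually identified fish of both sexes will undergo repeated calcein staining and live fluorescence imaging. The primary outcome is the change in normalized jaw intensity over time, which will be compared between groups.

All measurements will exclude breeding tubercles. Their dead, keratinized caps stain with calcein, can be lost in a day, and take 7–14 days to stain anew, creating apparent mineral changes that survive baseline correction.

Tubercles will be charted at each session under reflected light and fluorescence. Confocal data will have the epidermis masked before projection. Widefield data will omit all sites ever occupied by tubercles, including unstained ones, with a border covering their halo. Background will be sampled elsewhere. The size of the bias is unknown, so pilot images will be analyzed with and without exclusion.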